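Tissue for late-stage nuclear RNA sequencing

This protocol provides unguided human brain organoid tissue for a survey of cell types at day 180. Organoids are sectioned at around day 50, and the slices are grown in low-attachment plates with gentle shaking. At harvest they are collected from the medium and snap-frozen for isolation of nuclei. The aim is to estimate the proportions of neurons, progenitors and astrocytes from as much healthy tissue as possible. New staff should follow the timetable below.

1. Confirm where the tissue ends up. Days or weeks of floating prevent slices from attaching to coated glass, so work on glass calls for cutting on the day of plating. Here the slices pass from suspension to the freezer and never need to attach, so the usual early cut is correct.

2. Section at around day 50. Thin tissue receives more oxygen and nutrients, whereas whole organoids often have dead centres after about 100 days.

3. Return the slices to low-attachment plates and shake gently. Movement mixes the medium and helps to keep the pieces apart.

4. Feed on the normal schedule and inspect weekly. Slices keep growing, so recut any that become thick enough to starve their interiors again.

5. Record the source organoid and cutting dates for each sample, so that differences in handling can be traced during analysis.

6. At day 180, collect the floating slices, remove the medium and snap-freeze them promptly to preserve the RNA. Send them for isolation of nuclei as usual.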